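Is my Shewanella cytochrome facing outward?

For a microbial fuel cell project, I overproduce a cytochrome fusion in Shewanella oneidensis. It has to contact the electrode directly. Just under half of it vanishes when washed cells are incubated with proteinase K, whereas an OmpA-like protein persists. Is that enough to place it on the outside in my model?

**Best answer**

The usual move is to trust the stable OmpA-like band and count everything digested as external. However, overproduction can open the envelope to protease while sparing anchored proteins, producing a loss like yours entirely from inside.

Measure a soluble, protease-sensitive periplasmic protein in the very same treated and untreated cells. Draw the cytochrome outside only if its proportional loss clearly exceeds that marker's and antibodies detect it on unpermeabilized cells. Matching losses leave its location unproven. Support for this warning comes from just a few E. coli constructs, so let your marker show whether Shewanella leaks.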